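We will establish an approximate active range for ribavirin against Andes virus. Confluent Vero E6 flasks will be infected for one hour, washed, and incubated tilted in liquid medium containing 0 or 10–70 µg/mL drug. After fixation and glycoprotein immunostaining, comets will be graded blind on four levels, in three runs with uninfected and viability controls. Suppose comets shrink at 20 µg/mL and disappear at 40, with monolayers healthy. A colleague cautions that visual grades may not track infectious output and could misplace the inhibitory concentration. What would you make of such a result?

Your colleague is right that a comet grade isn't a titre. Staining detects glycoprotein, and four grades can't resolve small changes in output. However, a comet tail forms when virus leaves an infected cell, travels through the medium and infects others, so the readout already depends on infectious progeny. Ribavirin could reduce staining in those secondary cells and make tails vanish while some virus is still released, but that would itself reflect inhibited replication. To overturn an approximate range, the grades would have to be wrong by severalfold in concentration, which is unlikely with a consistent progression from full to shortened to absent comets.

Damaged cells could also produce fewer comets, but your healthy monolayers and viability controls argue against that. Ribavirin can slow cell division without killing, though this matters much less in confluent cultures over these modest concentrations. Adding it after adsorption also means that all flasks start with comparable infection.

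I would take the result as good evidence that ribavirin inhibits Andes virus spread in Vero E6 cells, partly at about 20 µg/mL and strongly by 40 µg/mL, or roughly 80 to 160 µM. That answers the question you set. Report it as the active range in this assay, without treating 20 as a measured EC50 or the absence of comets as zero virus production. If you later need a precise potency, titrate supernatants from cultures at 0, 10, 20 and 40 µg/mL, which I would expect to refine the range without overturning it.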